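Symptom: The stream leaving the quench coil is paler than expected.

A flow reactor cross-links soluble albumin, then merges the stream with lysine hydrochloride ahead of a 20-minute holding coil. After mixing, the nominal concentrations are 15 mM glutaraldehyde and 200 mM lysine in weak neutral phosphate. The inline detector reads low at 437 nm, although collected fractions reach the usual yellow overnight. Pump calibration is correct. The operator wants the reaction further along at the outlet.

Test lower lysine feeds before raising the dose. The hydrochloride adds salt, which can slow coloration enough that 200 mM lags 20 mM, with a peak near 50 mM. Overnight fractions conceal such delays.

At fixed pH and residence time, run 20, 50, 100, 150 and 200 mM, plus 50 mM with 150 mM NaCl. A drop with NaCl implicates salt. Divide each blank-corrected outlet reading by the high doses' common 24-hour absorbance, and use the feed scoring highest. The peak's position is uncertain and color is indirect, so verify by assaying outlet aldehyde.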